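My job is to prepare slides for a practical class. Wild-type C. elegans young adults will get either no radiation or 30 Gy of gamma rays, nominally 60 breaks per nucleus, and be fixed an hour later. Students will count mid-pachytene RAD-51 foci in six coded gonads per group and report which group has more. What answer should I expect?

That nominal 60 is an extrapolation from mammalian cells and crossover markers, and constants taken from elsewhere can misdescribe a new system. Generic proton exchange rates, I recall, put the best NMR pH for a labelled sugar well below its true value.

Here, foci can accumulate at only about 0.7 per Gy, for reasons unknown. Labs differ on this, so anyone aiming at a particular count should check with a dose series.

But to mislead my class, the error would have to erase or reverse the ranking. Even the lower yield gives about 25 foci against roughly five, and the students only report which is larger. I'll keep 30 Gy and write "the irradiated group" on the answer sheet.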